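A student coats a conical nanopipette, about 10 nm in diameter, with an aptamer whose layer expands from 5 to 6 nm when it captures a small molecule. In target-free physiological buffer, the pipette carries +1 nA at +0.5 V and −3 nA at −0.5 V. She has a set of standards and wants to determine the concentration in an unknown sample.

**Which voltage should she use, and why?**

She should use +0.5 V, although it carries less current. Expansion spreads out the fixed charge, weakening rectification, and is thought to ease ion motion. Both changes increase the 1 nA current. For the 3 nA current, weaker rectification lowers the magnitude while easier motion raises it, leaving little net signal.

**How would she represent the expansion in a model?**

She should multiply the layer's charge density by 5/6 and its ion diffusivity by 6/5. Adjusting only the charge would predict too small a rise at positive bias. The diffusivity rule is an assumption, so the model cannot replace her standards.

**How does she obtain and check the concentration?**

She sweeps every solution, plots ΔI/I0 at +0.5 V for the standards, with I0 as the target-free current, and interpolates the unknown below saturation. Because the supporting evidence is narrow, she also confirms that log10(|I(+V)|/|I(−V)|) grows less negative, that the negative branch barely shifts, and that a scrambled aptamer gives no response.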